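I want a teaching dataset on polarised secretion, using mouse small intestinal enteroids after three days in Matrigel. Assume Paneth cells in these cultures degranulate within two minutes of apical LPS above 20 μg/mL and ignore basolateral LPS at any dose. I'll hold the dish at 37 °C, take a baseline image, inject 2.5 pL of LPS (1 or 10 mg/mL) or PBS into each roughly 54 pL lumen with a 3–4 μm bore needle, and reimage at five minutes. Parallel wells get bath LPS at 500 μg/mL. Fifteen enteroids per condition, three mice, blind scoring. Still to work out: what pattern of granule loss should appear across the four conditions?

Adding 2.5 pL to 54 pL dilutes the injection about 23-fold, giving luminal LPS of roughly 44 and 440 μg/mL. Both exceed the 20 μg/mL threshold, and five minutes allows time for the two-minute response.

Could the puncture let LPS escape to the basolateral side? The hole is only a few micrometres wide and the volume rises by under 5%, so leakage should be slight. Even the lower dose would have to lose more than half its LPS almost immediately to miss the threshold. Anything that escaped would be hugely diluted and would meet a surface that ignores it, so it could not produce a false response. The PBS enteroids receive the same puncture and stretch, while the bath enteroids are never punctured and keep LPS away from their apical surfaces.

I therefore expect clear granule loss after both the 1 and 10 mg/mL injections, not necessarily greater at the higher dose, and little or none after PBS injection or 500 μg/mL bath LPS.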